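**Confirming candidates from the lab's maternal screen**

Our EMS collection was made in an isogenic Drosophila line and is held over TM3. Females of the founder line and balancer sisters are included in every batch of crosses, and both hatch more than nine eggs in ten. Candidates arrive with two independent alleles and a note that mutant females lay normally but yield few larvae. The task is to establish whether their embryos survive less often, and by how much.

Use the standard hatch assay. Timed staging, analyzed with and without background arrests, becomes necessary when an inbred founder hatches much worse than balancer sisters, because the apparent deficit then depends on which control is chosen. Our founder and sisters both hatch well, so that ambiguity is absent.

1. Collect virgin females carrying both alleles. Unrelated recessive mutations on either chromosome will then be complemented.
2. Mate them and the usual controls to males of one wild-type stock. This keeps the paternal contribution constant and gives each embryo a working copy of the gene.
3. Lay out 300 to 400 eggs per genotype across several plates, so that a dried or damaged plate stands out.
4. Count unhatched eggs after 48 hours at 25°C, which allows slow embryos to finish. Subtract the unhatched fraction from one, since larvae wander and are harder to count.
5. Report the reduction against each control with its confidence interval. A clear reduction supports a maternal effect, and no eggs need to be excluded.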